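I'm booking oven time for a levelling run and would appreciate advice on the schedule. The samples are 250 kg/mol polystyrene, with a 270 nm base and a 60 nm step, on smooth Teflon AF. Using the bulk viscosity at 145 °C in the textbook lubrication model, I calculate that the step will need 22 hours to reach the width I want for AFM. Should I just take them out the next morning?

Plan on about five hours, and take a first scan after one or two. Your calculation assumes that the melt sticks to the coating, whereas most of its flow will come from slip.

Above roughly 100 kg/mol, polystyrene levelling on this surface has a nearly constant slip length b of 300–350 nm. The plateau is aNe/n, with monomer size a = 0.3 nm, Ne = 517 monomers between entanglements and a fitted adsorption factor n = 0.45. Allowing a few tens of nanometres would treat your chains as short ones, while borrowing a dewetting value would greatly overcorrect.

Your base plus half the step gives h₀ = 300 nm. With b ≈ 340 nm, the speed-up is 1 + 3b/h₀ ≈ 4.4, which turns 22 hours into five.

Put a matching film on bare silicon in the same oven. Fit it with b = 0 in ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] to get v, the surface tension over viscosity. Then fix v and the thicknesses, and fit b for the coated samples. Check that successive scans collapse against x/t^(1/4).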